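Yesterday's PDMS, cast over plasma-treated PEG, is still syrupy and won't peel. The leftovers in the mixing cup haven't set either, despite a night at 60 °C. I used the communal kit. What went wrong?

My best bet is the curing agent or the mix. The leftovers never touched the PEG, so your plasma step isn't the main suspect. Assuming this is Sylgard 184 or similar, it should set within a few hours at 60 °C.

Most likely, too little curing agent went in, through a taring slip, a skipped addition or pouring base twice. Poor mixing is possible, but usually leaves sticky streaks among cured patches. Weigh 10 parts base to 1 part agent and stir for three minutes, scraping the sides and bottom.

Next is a bad communal bottle, with agent that is contaminated, degraded or from a different product. Check the labels and dates, and ask whether anyone's recent batch cured. The third possibility is that something poisoned the platinum catalyst during mixing, typically latex gloves, rubber syringe plungers, or residues of epoxy or tin-cure silicone. Use nitrile gloves and new polypropylene cups and stirrers.

To tell these apart, mix about 5 g each from the communal kit and an unopened or trusted one, using clean tools. Bake thin layers in foil dishes at 100 °C for 45 to 60 minutes. If both set, yesterday's weighing, mixing or utensils were at fault. If only the trusted kit sets, label the communal one and replace it. If neither does, check the oven with a thermometer and change your gloves and cups.

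Yesterday's cast is unlikely to recover with more heat, so start again with freshly treated PEG once a test mix cures. Keep a little of each batch beside the dish as a control. If that sets but the face against the PEG stays tacky, you have a separate interface problem. To form a more complete skin, I'd first drain the PEG to about 20 to 30 μm deep, then try a longer plasma exposure.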